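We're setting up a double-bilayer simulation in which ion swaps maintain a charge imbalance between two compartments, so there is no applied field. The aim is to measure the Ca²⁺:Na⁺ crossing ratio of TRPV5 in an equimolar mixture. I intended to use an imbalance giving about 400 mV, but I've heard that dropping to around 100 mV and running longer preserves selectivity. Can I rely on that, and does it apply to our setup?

The concern applies, since a charge imbalance also puts a voltage across the pore. At high voltage you risk making a selective channel look indiscriminate. A CaV1 model drops from tens of calcium crossings per sodium crossing at 100 mV to about one at 200 mV, and simulated TRPV channels suffer a similar loss.

Going down to 100 mV retains a strong preference in that CaV1 model, though seemingly not all of it. For your pore and force field, it is a sensible starting point, and the loss could begin earlier or later.

Calculate the voltage from the electrostatic potential profile and tune the imbalance to give about 100 mV in one set of runs and 400 mV in another. The two bilayers experience opposite polarities, so compare only channels driven in the same direction. Continue until both ratios have informative confidence intervals, as overlap between wide ones proves little. Keep 400 mV only if the ratios agree closely. If the gentler runs favor calcium more, use their ratio and present it as likely to be a minimum.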